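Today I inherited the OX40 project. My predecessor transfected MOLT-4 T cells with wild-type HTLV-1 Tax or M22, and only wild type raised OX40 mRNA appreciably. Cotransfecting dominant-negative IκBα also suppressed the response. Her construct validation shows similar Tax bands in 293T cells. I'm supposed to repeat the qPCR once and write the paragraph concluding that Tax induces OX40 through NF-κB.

The blot is from the wrong cells for that conclusion. M22 can look fine in 293T yet be barely detectable in T cells, where Tax lasts longer when NF-κB is active. Dominant-negative IκBα could drain Tax too, as could an inhibitor if I added one. Normal transcript levels from a constitutive promoter wouldn't reveal any of it.

Published experience is mixed, so I need to see what MOLT-4 does. Each repeat culture gets split for OX40 RNA, Tax RNA and a Tax western in the linear range. Comparable bands would settle my worry.

If they differ, the real question is whether equally scarce wild-type Tax still induces OX40. I'll step its plasmid down, fill with empty vector, and draw the unblocked response against protein level.

Then I'll take (actual fold change − 1) over (curve fold change − 1) for each test sample. Something much less than one argues for NF-κB acting beyond Tax maintenance. About one leaves depletion sufficient. If wild type does almost nothing at that level, the comparison is inconclusive, and my paragraph must keep both explanations.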